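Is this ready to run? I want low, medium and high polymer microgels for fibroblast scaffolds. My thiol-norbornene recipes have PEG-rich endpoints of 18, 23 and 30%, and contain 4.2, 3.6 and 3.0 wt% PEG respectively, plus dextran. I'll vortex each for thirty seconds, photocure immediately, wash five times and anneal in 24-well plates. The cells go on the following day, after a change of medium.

Radical toxicity would be most people's question, but your cells arrive long after the chemistry is over. Look instead at how your labels are assigned. They assume a completed separation, while the procedure arrests the mixture the moment stirring ends. A material trapped that early may reflect its bulk recipe more than the phases it would eventually form.

Your bulk PEG falls as your endpoints rise. I would therefore expect small differences, quite possibly in reverse order, and you could credit a cell response to more polymer when that scaffold actually contains less.

Please revise it first. In vortexed, immediately cured PEG-dextran mixtures, overall PEG predicts pellet polymer content roughly linearly, and the endpoint does not. Partial homogenization during mixing is the likely reason. Use 2.2, 3.5 and 5.3% PEG, since doubling the input gives less than double the content. The batches can share a tie-line, provided that all lie well inside the two-phase region with the dextran-rich phase in excess. Vortex and cure each tube before starting another, because prolonged standing can raise the content, and an hour can leave almost no pellet. Before seeding, measure washed, swollen, identically packed pellets by thermogravimetry, and assign low, medium and high from those values.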